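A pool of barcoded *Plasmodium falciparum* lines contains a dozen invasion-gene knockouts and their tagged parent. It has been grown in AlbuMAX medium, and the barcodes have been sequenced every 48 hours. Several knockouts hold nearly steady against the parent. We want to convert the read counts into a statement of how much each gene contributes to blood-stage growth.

Reads track abundance. In medium m, each cycle multiplies knockout abundance by K(m) and parent abundance by W(m). Their read ratio after t cycles therefore follows

ln R(t) = ln R(0) − s(m)t, where s(m) = ln[W(m)/K(m)].

The medium cancels only if it scales both lines equally. For invasion knockouts it may not, so a cost near zero in AlbuMAX can be large in human serum. Adapt the lines separately to each medium for two cycles, pool them, and grow both pools in parallel. Fit both slopes and test their difference.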